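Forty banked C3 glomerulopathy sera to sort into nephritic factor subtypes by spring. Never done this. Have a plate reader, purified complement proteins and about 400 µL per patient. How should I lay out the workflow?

I'd screen by convertase ELISA, but assign subtypes functionally: properdin-dependent (suggesting C5NeF), independent (classic C3NeF) or inhibited, stabilizing only without properdin. The last can look independent by ELISA and negative in whole serum.

Split each serum into 50 µL aliquots at −80°C and purify IgG from 150 µL on protein G. Pilot with known positives and about 20 healthy sera to set cutoffs for each condition, excluding outliers.

Coat C3b at 5 µg/mL, add factors B and D in magnesium buffer with IgG at 100 to 500 µg/mL, and run with and without properdin. Measure bound IgG and, separately, Bb remaining after 30 minutes' decay. Include C3b-only and factor B-only wells to catch component autoantibodies.

Confirm with sheep cell C3 and C5 convertase decay assays, comparing stabilization with and without properdin, or send these out. For support, titrate properdin in the ELISA (zero, then 0.5 to 4 µg/mL or higher) against typed references, as inhibited antibodies lose binding sooner. Test negatives for C4NeF and factor H antibodies. Request reference sera now, since they can take longest.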